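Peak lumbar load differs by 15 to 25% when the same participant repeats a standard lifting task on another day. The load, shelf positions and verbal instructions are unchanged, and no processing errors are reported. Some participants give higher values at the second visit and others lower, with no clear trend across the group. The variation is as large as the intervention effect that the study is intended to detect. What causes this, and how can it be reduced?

The likeliest cause is that participants lift differently each day. Fixed shelves still leave foot position, knee bend and speed free, and a few centimetres of extra reach noticeably raises lumbar load. Mark foot and hand positions, pace with a metronome, add a familiarisation session and average five to ten lifts, leaving free anything the intervention should change.

Next is marker replacement, especially on the pelvis, which shifts the estimated lumbar joint centre. Use one assessor, measured marker positions and the same scaled model, re-registering markers each visit.

To separate these, compare reach and lift duration between visits, then retest a few people within one session, before and after reapplying markers. A jump after reapplication implicates placement.

If variation persists, test both conditions in one counterbalanced session, or size the sample from your between-day variance.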